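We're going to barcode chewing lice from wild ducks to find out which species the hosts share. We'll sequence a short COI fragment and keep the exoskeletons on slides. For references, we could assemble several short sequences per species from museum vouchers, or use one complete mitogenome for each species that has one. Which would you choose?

The options differ in whether any label can be checked against another. Independent records expose a misnamed one by disagreeing with it, whereas a solitary record has to be believed. Extra length says nothing about who identified the animal, and bases outside your fragment add nothing to the match.

With mitogenomes alone, one louse filed under a relative's name could hand you a false host record. I know of no such case in your lice, but the tick mitogenome JN248424.2, labelled *Ixodes ricinus*, matches *I. acuminatus* exactly at 16S. A perfect hit to a complete sequence can still be the wrong species.

Choose the vouchers. Cover every louse plausible on these ducks, searching synonyms and sequencing identified specimens where needed. Build a bootstrapped tree from your fragment, and admit a record, mitogenomes included, only if it groups with independent members of its species. Confirm assignments with the slides and another marker.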